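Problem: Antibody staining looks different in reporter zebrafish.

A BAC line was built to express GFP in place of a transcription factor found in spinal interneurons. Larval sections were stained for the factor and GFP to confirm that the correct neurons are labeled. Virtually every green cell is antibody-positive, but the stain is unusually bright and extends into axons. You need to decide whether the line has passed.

Cause: This pattern can arise when a construct retains native coding sequence in frame with GFP, whatever its map says. A couple of dozen residues can be enough for antibody binding. Every green cell then stains, including cells that never make the factor. Bright fusion signal also makes dimmer, GFP-negative cells easy to miss, inflating coverage. How often lines have this defect is unknown, so test yours.

Remedy:

1. Compare single confocal planes from transgenic and nontransgenic siblings. Suspect a fusion if normally nuclear staining follows GFP through the cytoplasm. Raise the gain to look for faint endogenous signal.

2. Amplify genomic DNA with primers in the 5′ untranslated region and GFP. Sequence and translate the product, and compare any native residues with the immunogen.

3. If there is a fusion, express it in cells lacking the factor and stain them. Signal that follows the fusion shows recognition. Include plain GFP and a sample without anti-GFP to check bleed-through and secondary cross-reactivity.

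4. If the fusion is recognized, discard the overlap as evidence. Choose an independent interneuron marker, M. Stain nontransgenic larvae for M and the factor, and age-matched transgenics for M and GFP.

5. Let X be the factor or GFP, and N the cell count. Calculate composition as N(X+ and M+)/N(X+) and coverage as N(X+ and M+)/N(M+). Compare both between groups, including a stage when native expression changes. A faithful reporter should follow the change.

Interpretation: Matching fractions support using the line, but show agreement only between populations. For a cell-by-cell claim, use an antibody against a region missing from the fusion, or an in situ probe against RNA missing from the transgene transcript. Ordinary co-staining remains valid if the reporter carries none of the antibody's epitopes and staining matches that of nontransgenic siblings.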